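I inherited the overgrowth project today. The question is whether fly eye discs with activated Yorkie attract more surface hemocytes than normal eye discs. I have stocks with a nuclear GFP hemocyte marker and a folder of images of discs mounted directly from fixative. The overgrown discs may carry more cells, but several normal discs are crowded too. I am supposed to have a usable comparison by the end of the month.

What is actually in those counts? They include anything that happened to stick from the hemolymph, which could explain the crowded normal discs. More images would contain the same background.

My instinct is to avoid washing in case the genotypes lose cells unequally. But if recruited cells cling better, unequal loss is exactly what I want to see. I need enough washing to shed passengers without stripping everything.

I will fix for 30 minutes in 4% paraformaldehyde, then withdraw discs after zero through five gentle 10-minute rotations in fresh PBS with 0.1% Tween-20. Both genotypes go in, with Myc mosaics as a positive control. I expect normal discs to settle at a few cells by round three or four. If the mosaics still hold theirs, I will lock that schedule and score wash-resistant cells in new crosses. If everything is bare, I have probably been too rough.

Labs have not all seen this separation, and overgrowth may differ from competition. I will also check the old images for larger nuclear areas, which would suggest flattening.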